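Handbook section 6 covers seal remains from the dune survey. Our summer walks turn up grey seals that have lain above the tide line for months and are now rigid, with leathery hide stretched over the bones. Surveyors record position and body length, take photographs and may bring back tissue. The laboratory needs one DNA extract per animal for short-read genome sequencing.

The usual approach is to snip hide and submit the most concentrated extract. However, concentration barely tracks fragment length, and weathered skin may give abundant DNA in very short pieces.

1. Cut deep back muscle from every mummified seal. Shelter and drying probably protect its DNA.
2. Take enough for several extractions, because muscle yields are often low and erratic. Extra tissue should compensate, though that is untested.
3. Bag the muscle and freeze it at −20 °C with no ethanol. This can preserve longer fragments than ethanol at room temperature.
4. Keep backup skin in 96% ethanol, which suits dried skin better than freezing.
5. Choose between extracts by electrophoresis, which shows fragment size directly. Check quantity and purity separately, remembering that absorbance ratios are unreliable below about 20 ng/µL.
6. Sequence shallowly first, because long fragments may be microbial.

These steps rest on limited dolphin evidence, on which laboratories disagree. Run hide and muscle side by side for your first few seals to see whether the advantage holds.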